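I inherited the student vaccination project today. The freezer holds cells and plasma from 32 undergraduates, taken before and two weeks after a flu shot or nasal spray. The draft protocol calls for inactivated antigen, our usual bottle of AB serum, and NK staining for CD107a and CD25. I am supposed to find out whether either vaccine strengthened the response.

That bottle will supply influenza IgG throughout, so I expect both markers to stay nearly level. CD25 won't demonstrate IL-2 help either, since it follows IgG and type I interferon.

I'll strip IgG from half the lot with protein G, then compare visits by antigen-induced IFN-γ in both halves, grouping students by cytomegalovirus status.

For antibodies, I'll hold baseline cells constant, swap in each student's earlier or later plasma, and read CD107a, keeping shot and spray separate. The shot may raise it, but other labs disagree, so I must test which way mine goes.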